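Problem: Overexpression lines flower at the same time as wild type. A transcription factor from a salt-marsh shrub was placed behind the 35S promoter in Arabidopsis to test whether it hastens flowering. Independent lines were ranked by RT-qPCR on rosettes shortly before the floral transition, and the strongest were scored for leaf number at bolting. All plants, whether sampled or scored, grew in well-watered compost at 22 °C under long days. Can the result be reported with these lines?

Expression readings reflect how fast a transcript is made and destroyed under the conditions at harvest. They can mislead when lines are ranked without stress and then tested under it, because stress may deplete even a 35S-driven transcript. Here, RNA and flowering data both come from unstressed plants grown alike, so the ranking already describes the plants being scored. Keep the chosen lines, compare leaf numbers with wild type as usual, and report that overexpression had no detectable effect on flowering under these conditions.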